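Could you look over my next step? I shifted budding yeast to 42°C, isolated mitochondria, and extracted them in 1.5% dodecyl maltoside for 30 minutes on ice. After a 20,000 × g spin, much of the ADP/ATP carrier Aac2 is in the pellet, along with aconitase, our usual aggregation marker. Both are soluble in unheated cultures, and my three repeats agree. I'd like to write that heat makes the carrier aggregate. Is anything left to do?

Yes, test whether Aac2 still pellets after sonication. Gently extracted membrane proteins can sediment in readily dispersed material, however well repeats agree.

Divide fresh heated and unheated extracts in two. Before spinning, give one portion eight 5-second pulses on ice, still in detergent. Centrifuge everything together and calculate pellet/(pellet + supernatant).

If the heat-induced excess persists, your claim is supported. If Aac2 is released while aconitase stays down, call it detergent-insoluble but sonication-sensitive, which does not establish native folding. Evidence across proteins is thin, so let your own paired extracts decide.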